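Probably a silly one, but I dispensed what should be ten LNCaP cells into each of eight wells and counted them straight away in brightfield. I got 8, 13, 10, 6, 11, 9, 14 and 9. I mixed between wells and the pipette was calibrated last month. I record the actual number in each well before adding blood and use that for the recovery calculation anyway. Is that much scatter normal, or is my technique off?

That scatter is normal, and your technique looks fine. Cells land in each aliquot at random, so even perfect pipetting of an average of ten gives a standard deviation of about 3.2, the square root of ten. Your counts average exactly 10 with a standard deviation of 2.6, right in line with that.

Expect most wells to hold between about 4 and 16 cells. More mixing won't narrow this, and you'd only need to pick or sort individual cells if you wanted exactly ten.

Using each well's actual count, as you do, is the right approach. Since one missed cell shifts recovery by about ten percentage points, also report total recovered over total spiked, which is 80 cells here.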